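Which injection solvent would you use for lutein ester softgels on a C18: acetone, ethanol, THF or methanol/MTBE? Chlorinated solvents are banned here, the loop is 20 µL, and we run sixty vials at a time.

I'd use methanol/MTBE, starting at 1:1 with 0.1% BHT. It dissolves lutein esters and the carrier oil at working concentrations, and is reasonably close to the strong nonaqueous mobile phase needed to elute them from a C18.

Dissolve the softgel contents in neat MTBE or THF first, because the concentrated paste can dissolve slowly once methanol is present. Then dilute to roughly 10 to 20 µg/mL as lutein, and centrifuge or filter through PTFE to remove any wax. Prepare the standards in the same final solvent.

Your main risk is peak distortion from the full 20 µL. That is often tolerable on a 4.6 mm column, but much less so on a narrower one. Compare 5 and 20 µL injections if you can partially fill the loop. If the larger one fronts or splits, cut the MTBE to about 30% or stay with the smaller volume.

Over sixty vials, evaporation also matters. Use well filled amber vials with unslit PTFE lined septa, and pierce each once. Hold the tray at 20 °C and rely on the BHT against oxidation, since chilling may slowly bring diesters and wax out of solution, even with MTBE present. Run a separate vial of check standard every ten injections.

Ethanol is the better final diluent if your tray runs warm or you saponify first, as it evaporates slowly and is gentler on peak shape, but intact esters must be kept dilute and may still need about a third MTBE. Acetone makes sense if your mobile phase is acetone based, although it is also volatile. I would keep THF for stocks, using a fresh, stabilised grade, because it forms peroxides and readily distorts peaks at this volume.

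Before committing a batch, fill two vials from your most concentrated preparation and inject one immediately and the other after a full sequence's time in the tray. Agreement of the ester areas within about 2% shows that the solution will last the run. If they fall but recover on warming and mixing, dilute further or add MTBE.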